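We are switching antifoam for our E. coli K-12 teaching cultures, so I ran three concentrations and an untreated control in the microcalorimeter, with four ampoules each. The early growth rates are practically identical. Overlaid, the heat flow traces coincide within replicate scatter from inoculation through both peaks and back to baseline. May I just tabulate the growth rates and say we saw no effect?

Yes, report the rates and conclude that there was no detectable effect at these concentrations. Take each rate from the early slope of ln(heat flow) against time, and give treated-to-control ratios with confidence intervals.

Matching early rates can deceive when an additive alters a later phase, or shifts maximal rate and nutrient affinity in compensating directions. Either would change the curve's shape as nutrients run down. Your traces coincide all the way to baseline, so fitting individual phases would add nothing to this decision. Include the overlay beside your table.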